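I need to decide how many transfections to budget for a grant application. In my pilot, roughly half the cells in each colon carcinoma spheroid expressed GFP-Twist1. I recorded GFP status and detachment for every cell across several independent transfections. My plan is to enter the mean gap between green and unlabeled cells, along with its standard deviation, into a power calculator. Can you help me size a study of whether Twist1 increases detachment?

Replace that effect estimate before using the calculator, because even its sign could be wrong. Expressing cells may prompt their unlabeled neighbors to leave, making a construct that promotes detachment look protective.

1. Repeat the pilot with separate GFP-only spheroids of matching size and transfection efficiency in every run.
2. Compute D, the number detached over the number counted, for the whole population, green cells and unlabeled cells.
3. Within each run, take D(Twist1 culture) − D(GFP-only culture) for each category. Make the whole-population difference your primary endpoint. The other two show which cells carry it.
4. Find the standard deviation, s, of that primary difference across runs, and choose the smallest effect worth detecting, d.
5. For 80% power at a two-sided 5% level, start from n ≈ 7.85 × (s/d)² paired transfections. Refine this with a paired t-test calculator, since the approximation runs low for small samples.

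Support for effects on neighbors is mostly qualitative, and unlabeled cells may have lost the plasmid. Budget also for scoring dye-marked, never-transfected cells mixed into each kind of spheroid.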